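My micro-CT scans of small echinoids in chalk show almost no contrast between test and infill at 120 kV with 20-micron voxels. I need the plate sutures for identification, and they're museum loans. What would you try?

Your best chance is propagation phase-contrast CT, ideally at a synchrotron. Test and chalk are both calcite, so absorption contrast comes mainly from their difference in porosity, whereas phase contrast enhances fine boundaries. Before applying for beamtime, I'd try the following on one specimen.

1. If any test is exposed, photograph it under low raking light or use reflectance transformation imaging. Try crossed polarisers and UV too. These need no contact and may show enough sutures for identification.
2. Rescan at 50 to 70 kV with about 0.5 to 1 mm of aluminium, since 120 kV weakens what little contrast you have. Aim for at least 20 to 30% transmission through the thickest part, going up to 80 to 100 kV for pieces around 2 cm across. Scan dry, because water in the pores reduces the density difference.
3. Reduce the voxels to 5 to 10 microns, using region-of-interest scans of the apical disc and one ambulacrum if necessary. Sutures are often much narrower than your present voxels.
4. Collect 2,500 to 3,000 projections with four to eight frames averaged, as noise easily hides a faint boundary. Mount the specimen in inert foam and let it settle first.
5. Correct beam hardening and rings, denoise gently, and inspect thin averaged slabs tangential to the test. Sutures often show there when a surface rendering reveals nothing.

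Run short trials at three voltages before an overnight scan, comparing the grey-level difference between test and infill divided by the noise. If even the long scan shows nothing, the infill is probably cemented, and further tuning is unlikely to help. Take that scan to a beamline scientist and ask for a trial, or try a laboratory X-ray microscope with some phase-contrast capability.

Get the curator's written approval for synchrotron work, as high doses can discolour calcite. Ask about preparation at the same time, because a little brushing by the museum's preparator may be the quickest route to the sutures.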